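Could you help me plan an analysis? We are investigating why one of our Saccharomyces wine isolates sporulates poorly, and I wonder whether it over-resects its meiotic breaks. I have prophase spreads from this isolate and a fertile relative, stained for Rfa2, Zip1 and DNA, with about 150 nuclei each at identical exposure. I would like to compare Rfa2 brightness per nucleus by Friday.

Summing nuclear Rfa2 treats all RPA as bound to resected DNA, but yeast spreads can contain large RPA clumps in DAPI-poor areas, even without resection. Whether your isolates differ in clumping is unknown, so inspect the overlays first.

If clumps appear, score their frequency separately and measure only chromosomal foci and tracks outside them, keeping every nucleus. Stain rad50S derivatives of both isolates, which make breaks without resecting them. Their corrected signal should approach baseline. Masking is only a precaution, so settle the question of over-resection with a hotspot Southern blot.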